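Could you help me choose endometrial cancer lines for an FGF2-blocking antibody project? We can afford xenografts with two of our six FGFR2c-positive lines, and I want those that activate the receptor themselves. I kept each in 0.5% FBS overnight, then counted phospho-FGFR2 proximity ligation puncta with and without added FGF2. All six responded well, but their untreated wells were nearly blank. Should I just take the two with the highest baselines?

Don't rank them yet. Overnight starvation can suppress cells' own FGF2, hiding self-activation while added FGF2 still works. Repeat with 16 hours in 10% FBS, keeping 0.5% alongside. In both, stain untreated wells for FGF2 and count puncta per nucleus after 30 minutes with vehicle or 300 nM infigratinib. Shortlist lines with FGF2 and high, inhibitor-sensitive signal in full serum, then confirm by neutralization and knockdown, since serum may supply activators. Evidence for this masking is thin, and some FGF loops elsewhere survive starvation, so check each line.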